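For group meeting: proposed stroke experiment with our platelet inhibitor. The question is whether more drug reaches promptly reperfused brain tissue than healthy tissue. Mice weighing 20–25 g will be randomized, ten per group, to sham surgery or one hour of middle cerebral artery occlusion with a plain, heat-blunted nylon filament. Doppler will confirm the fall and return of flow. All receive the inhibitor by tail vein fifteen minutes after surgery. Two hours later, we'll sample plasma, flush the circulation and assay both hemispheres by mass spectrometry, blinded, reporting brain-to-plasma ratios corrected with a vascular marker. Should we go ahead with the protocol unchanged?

The measurement would mislead if drug in blood were counted as drug in tissue, or if the tissue were not actually reperfused. The filament bears on both possibilities.

A plain, heat-blunted tip generally occludes less consistently than a silicone-coated one. However, the mice fall within a narrow weight range suited to this method, and Doppler will reveal failed occlusions. The tip can also injure endothelium and encourage thrombosis, but the return of flow is being confirmed directly, before any inhibitor is given. Some capillaries may remain obstructed despite that recovery, which is part of the biology of reperfused brain and belongs in the result.

Arterial perforation is more serious, because a platelet inhibitor could prolong bleeding and flushing would not remove the escaped blood. Yet a substantial perforation usually appears as flow that stays low or drops again on withdrawal, so such an animal would fail the existing Doppler criterion. Bleeding into the infarct itself should be limited after one hour of ischemia and little more than two hours of reperfusion, and the comparison does not depend on long survival or reproducible infarct volumes.

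Poorly perfused vessels might retain drug after flushing, which is what the vascular marker addresses. Leakage of that marker across the injured barrier could cause some overcorrection, but this should be modest for a conventional large marker with brief circulation, and it would work against a false increase. Differences in systemic clearance are largely handled by the plasma ratio, while the opposite hemisphere provides a comparison with identical plasma exposure. Sampling whole hemispheres dilutes a focal change, though the affected territory is large enough that a substantial increase should remain visible.

With randomization, shams and blinding also in place, none of these risks seems likely to distort the answer. It is reasonable to go ahead with the protocol unchanged.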